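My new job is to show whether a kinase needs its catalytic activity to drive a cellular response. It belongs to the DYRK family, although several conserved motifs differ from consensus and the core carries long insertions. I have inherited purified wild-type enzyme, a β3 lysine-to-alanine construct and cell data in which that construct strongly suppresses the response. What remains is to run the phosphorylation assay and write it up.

Data like these arise when someone makes the customary lysine substitution and takes suppression as confirmation that it is dead. Yet a divergent DYRK can suppress strongly while keeping roughly half its activity, and much weaker mutants may suppress nothing. Precedent is limited, so I must measure.

I will compare equal amounts of wild type and lysine, activation-loop and catalytic-aspartate mutants under linear conditions, subtract a mock purification from each, and divide by the corrected wild-type signal. A well-behaved mutant near background becomes my inactive control, whether or not it is dominant negative.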